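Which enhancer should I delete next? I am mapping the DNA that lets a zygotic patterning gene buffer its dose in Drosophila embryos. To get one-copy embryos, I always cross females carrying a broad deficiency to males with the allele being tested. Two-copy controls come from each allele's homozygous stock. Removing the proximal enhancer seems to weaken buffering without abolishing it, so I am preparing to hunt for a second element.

First check that any buffering remains to be mapped. Eggs from mothers with a broad deficiency can raise zygotic expression, mimicking residual compensation even when every cross runs the same way.

For both the intact and enhancer-deleted alleles, mate homozygous females to deficiency males beside your current cross. Divide each one-copy mean by its homozygous stock's mean, and bootstrap embryos for intervals. Decide using the deficiency-father ratios, where the mothers match. If the mutant sits tightly around 0.5, the proximal enhancer may explain all the buffering. If it stays clearly higher, keep hunting.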